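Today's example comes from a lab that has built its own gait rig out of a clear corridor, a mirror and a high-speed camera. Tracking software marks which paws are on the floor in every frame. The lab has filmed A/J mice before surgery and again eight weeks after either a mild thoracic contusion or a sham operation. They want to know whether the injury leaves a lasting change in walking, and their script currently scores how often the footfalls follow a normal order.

Before you run that script, watch the preoperative videos. Healthy A/J mice already step out of order, with only about half their footfalls fitting regular sequences. Their paw placement looks abnormal too. A mild injury may barely move either score. That comes from the animal, so changing cameras won't help, and subtracting each mouse's baseline can't reveal a change that never occurred.

Ask instead which feet hold the mouse up. Count the frames with only both forepaws or only both hindpaws down, divide by all frames analyzed, and multiply by 100. That is girdle support, your primary outcome. Do the same for frames with all four paws down, and you have your secondary outcome.

Average at least three unbroken crossings per mouse per session. Then compare the changes in injured and sham animals, allowing for a shift in either direction. Adjust for speed as a check, since slow mice keep more feet down, and see whether open-field scores agree.

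The evidence for this choice is limited and comes from CatWalk, so pilot it on your own rig.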